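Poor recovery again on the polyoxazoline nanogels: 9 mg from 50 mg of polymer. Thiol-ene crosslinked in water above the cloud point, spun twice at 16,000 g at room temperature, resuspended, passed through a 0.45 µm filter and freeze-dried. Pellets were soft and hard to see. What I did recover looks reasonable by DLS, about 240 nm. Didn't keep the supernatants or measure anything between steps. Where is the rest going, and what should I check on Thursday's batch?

Most of it is probably leaving in the supernatants. At room temperature the swollen nanogels are nearly the density of water, which fits your soft pellets. Next likeliest is the filter, since a 240 nm average leaves room for larger particles and poorly resuspended clumps. Third is polymer that never became crosslinked particles.

On Thursday, keep everything. Freeze-dry known fractions of the crude, both supernatants and the suspension before and after filtering in tared vials, taking enough to weigh reliably. Salts and leftover reagents will add to the early weights. For a quick answer, run the first supernatant on the DLS at room temperature. Strong scattering near 240 nm means unpelleted gels, while weak scattering around 10 nm suggests free chains.

If gels remain, spin for 45 to 60 minutes above the cloud point in a prewarmed rotor, checking on one tube that they redisperse. If the filter is responsible, let the pellets swell overnight in the fridge, then use 1.2 µm or skip filtering. If free chains dominate, crosslink 10 to 15 °C above the cloud point, degas well and use fresh dithiol at one thiol per alkene. Should they persist, the dithiol may be staying outside the collapsed particles. Try trapping it inside by dripping polymer, dithiol and initiator together from THF into the hot water, vented in a hood, before crosslinking. This may not suit your polymer, so check on a small batch that more particles survive cooling.

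I'd also dialyse half the batch in high cutoff tubing, around 300 kDa, and dry it unfiltered. If that recovers much more at the same size, make it your routine workup.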